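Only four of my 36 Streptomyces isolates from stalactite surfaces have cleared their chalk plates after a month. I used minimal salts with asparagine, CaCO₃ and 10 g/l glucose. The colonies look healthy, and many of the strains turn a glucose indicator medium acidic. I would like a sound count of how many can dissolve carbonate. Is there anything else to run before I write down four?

Cave Streptomyces can grow well on glucose minimal agar while the sugar suppresses their carbonate clearing. Glucose can have the opposite effect on dilute nutrient agar, but on your base it could be masking most of the positives. Acid in an indicator medium does not reliably predict halos, so remove the sugar before you consider adding more.

Remake your asparagine base with 2 g/l CaCO₃ and split it. Leave one half without sugar as the main test, and give the other 5 g/l glucose in case a few strains require it. Put all 36 isolates on both, include uninoculated plates, and read growth and clearing separately after four weeks at 28°C.

Report both counts, plus the number clearing at least one plate as your minimum. List the others as showing no detectable dissolution on those media. The suppression is unexplained and its generality is uncertain, so check whether strains clearing only without glucose outnumber those clearing only with it. Your count will describe what they can do on agar, leaving their activity on stalactites open.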